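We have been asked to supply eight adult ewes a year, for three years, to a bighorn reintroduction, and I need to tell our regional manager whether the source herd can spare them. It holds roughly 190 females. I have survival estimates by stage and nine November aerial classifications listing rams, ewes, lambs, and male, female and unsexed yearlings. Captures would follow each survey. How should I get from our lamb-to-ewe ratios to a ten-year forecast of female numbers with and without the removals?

A quick forecast could show that the herd cannot spare animals when it can. Aerial crews often enter yearlings of both sexes as ewes, in an unknown proportion that changes between flights, even when the form has yearling columns. Applying that diluted ratio only to adults loses lambs. Losing a fifth of them can take roughly three percentage points off annual growth, which compounds over a decade.

1. Examine your yearling records. With similar coverage, female yearlings should be near half the previous year's lambs times their survival. Repeated zeros or shortfalls suggest mislabeling, and balanced sexes do not rule it out. This evidence is indirect, so the size of your own bias is uncertain.

2. For every November, compute R = lambs / (ewes + male yearlings + female yearlings + unsexed yearlings). Calling a yearling a ewe cannot alter this value.

3. Set female lambs to 0.5 × R × (A + 2Y), where A and Y are the modeled adult and yearling females in that same November. The half selects daughters, and the doubling restores the yearling males in the denominator. Never pool without this step.

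4. With annual lamb, yearling and adult survivals SL, SY and SA, use the top row [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], taking R from the following November. The lower rows are [SL, 0, 0] and [0, SY, SA]. The lamb entry is doubled because those animals will then be yearlings, although they will not have bred.

5. Test the code on a hypothetical herd. With 120 ewes, 18 yearlings of each sex and 39 lambs, R is 0.25 and you should recover 19.5 female lambs. Adults alone would give 15.

6. Project ten years across your range of annual ratios, with and without subtracting eight adults after each of the first three surveys.

Replace the 2 with one plus yearling males per yearling female if independent data show unequal encounters. Lambs missed from the air remain uncorrected.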